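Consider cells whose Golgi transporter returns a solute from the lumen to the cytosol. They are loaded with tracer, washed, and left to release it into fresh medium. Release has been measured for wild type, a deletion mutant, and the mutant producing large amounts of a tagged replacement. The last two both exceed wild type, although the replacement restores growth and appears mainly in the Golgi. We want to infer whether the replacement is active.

Write efflux as E = B + S + P, where B is background, S is secretion of unrecovered luminal solute, and P is release through transporter at the surface. Deletion raises S. Heavy expression of active protein lowers S but probably adds P, through a barely visible plasma membrane pool. The same E therefore fits either an inactive protein or an overabundant active one.

To separate them, minimize P. Assay at least two native-promoter lines with verified near-normal transcript levels. Wild-type efflux there demonstrates function. Study overexpression separately, in wild type against empty vector.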